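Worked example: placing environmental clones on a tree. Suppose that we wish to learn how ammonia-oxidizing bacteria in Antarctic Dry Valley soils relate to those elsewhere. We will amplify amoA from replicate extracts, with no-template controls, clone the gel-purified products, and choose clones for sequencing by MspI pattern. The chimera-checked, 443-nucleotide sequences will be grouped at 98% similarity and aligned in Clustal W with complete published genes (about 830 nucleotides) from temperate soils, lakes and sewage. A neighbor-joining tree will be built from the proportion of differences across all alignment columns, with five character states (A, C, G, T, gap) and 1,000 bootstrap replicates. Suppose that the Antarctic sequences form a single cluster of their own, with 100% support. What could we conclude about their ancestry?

I first need to see what goes into these distances. The clones cover 443 of about 830 columns, so each is padded with roughly 387 terminal gaps. With gaps treated as a fifth state, all those positions count as differences from every complete gene, and as matches between clones.

A clone identical to a reference throughout their overlap would therefore lie 387/830, or about 0.47, away from it. Two clones differing at a substantial 20% of their nucleotides would be only 89/830, or about 0.11, apart. Complete genes from related ammonia oxidizers might differ by roughly 0.1 to 0.3. The contribution from sequence length thus exceeds the biological differences, and it separates exactly the Antarctic sequences from all the others. Bootstrapping cannot expose this, because nearly half the columns carry that split and every resampling will contain hundreds of them.

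I could also worry that uncorrected distances and neighbor-joining misplace branches through multiple substitutions or unequal rates. Those effects might rearrange short, deep branches, but they are small beside an artificial offset of 0.47. Another clustering algorithm given the same distances would recover the same group.

I could therefore conclude nothing about shared Antarctic ancestry or endemism from this cluster. It would appear with 100% support even if the clones belonged to several separate lineages, each with close temperate relatives. I would trim all sequences to the shared 443-nucleotide region, excluding primers, or treat terminal gaps as missing data, then rebuild the tree with a suitable substitution model. Cutting a few references to the amplicon length and rerunning the original analysis would demonstrate the problem, as they should join the supposedly Antarctic group. Only a cluster that survives the corrected analysis would support common ancestry relative to the references sampled.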